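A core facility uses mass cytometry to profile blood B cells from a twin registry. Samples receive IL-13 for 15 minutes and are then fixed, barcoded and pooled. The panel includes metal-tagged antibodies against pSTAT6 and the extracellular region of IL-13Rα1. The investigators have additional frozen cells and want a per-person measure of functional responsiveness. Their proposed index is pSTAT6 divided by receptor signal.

The receptor antibody binds outside the cell, so it cannot distinguish full-length IL-13Rα1 from the isoform with a truncated cytoplasmic tail. Call their abundances F and T. The receptor channel reports F + T.

Both forms support phosphorylation, so, as a rough sketch, pSTAT6 = aF + bT, with b smaller than a but substantial. Later gene induction rises with F and is opposed by T. Because T/F varies between people, similar phosphorylation can precede very different outcomes. Dividing by F + T merely gives average phosphorylation per receptor and leaves the antagonism unmeasured.

The score must therefore come from after that antagonism has acted. Culture negatively selected B cells for 24 hours with and without 20 ng/mL IL-13, then measure CD23 on live CD19-positive cells. Treated expression reflects both induction and a baseline that decays in culture. The parallel control estimates that baseline, giving:

Response = %CD23-positive (treated, 24 h) − %CD23-positive (untreated, 24 h).

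Order participants by this value, with pSTAT6 as supporting information. Human evidence remains limited, so plot the two together and retest the extremes.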